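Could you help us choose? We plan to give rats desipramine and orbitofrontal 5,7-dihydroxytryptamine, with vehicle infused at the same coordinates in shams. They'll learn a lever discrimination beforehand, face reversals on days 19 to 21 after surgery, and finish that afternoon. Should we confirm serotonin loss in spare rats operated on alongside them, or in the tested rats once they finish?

Needle damage is the usual concern, but your vehicle infusions control for it.

Checking a lesion after testing can also mislead when tissue has had time to recover between the behavior and the assay. Orbitofrontal serotonin can climb from about a fifth of sham at three weeks to normal after three months. Long studies therefore need a separate cohort collected during the decisive stage.

Your schedule has no such gap. The brains are available within hours of the last reversal, while depletion should still be deep. Spare rats would validate only the procedure, whereas the tested rats give you each animal's own lesion. Collect their tissue on day 21 and compare it with shams in the usual way.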